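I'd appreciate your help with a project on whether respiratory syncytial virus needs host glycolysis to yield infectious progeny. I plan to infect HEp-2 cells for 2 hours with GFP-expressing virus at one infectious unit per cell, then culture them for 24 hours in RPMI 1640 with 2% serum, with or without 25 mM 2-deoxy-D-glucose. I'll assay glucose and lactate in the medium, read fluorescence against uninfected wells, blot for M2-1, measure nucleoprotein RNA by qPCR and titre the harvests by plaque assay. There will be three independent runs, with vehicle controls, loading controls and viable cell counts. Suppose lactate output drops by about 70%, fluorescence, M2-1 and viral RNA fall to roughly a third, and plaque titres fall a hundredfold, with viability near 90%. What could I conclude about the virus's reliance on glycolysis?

The striking detail is that infectivity falls a hundredfold while viral RNA and protein fall only threefold. That leaves a roughly thirtyfold additional loss, suggesting a defect in assembly, release or particle infectivity.

This matters because 2-deoxyglucose is also a mannose analogue that disrupts N-linked glycosylation and causes endoplasmic reticulum stress. At 25 mM, against about 11 mM glucose in RPMI, that effect is likely to be substantial. The virus needs properly glycosylated, folded and transported F protein to enter cells, and its G protein is also heavily glycosylated. GFP, M2-1 and nucleoprotein RNA report on none of this, so faulty envelope proteins could give exactly your pattern. The lactate drop confirms that glycolysis was inhibited, and the viability argues against cell death, but neither identifies why the titre fell.

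The most useful addition is a mannose rescue, at roughly 1–2 mM, which can restore glycosylation while leaving glycolysis largely inhibited. Confirm that lactate stays low, and blot F and G for mobility shifts. If titres recover, much of the loss was due to glycosylation. Also restrict glycolysis independently, for example by partial knockdown of a downstream glycolytic enzyme, and see whether yield follows.

For now, you could conclude that 2-deoxyglucose strongly reduces infectious yield. Glycolysis may contribute, but you could not attribute the hundredfold drop to it.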